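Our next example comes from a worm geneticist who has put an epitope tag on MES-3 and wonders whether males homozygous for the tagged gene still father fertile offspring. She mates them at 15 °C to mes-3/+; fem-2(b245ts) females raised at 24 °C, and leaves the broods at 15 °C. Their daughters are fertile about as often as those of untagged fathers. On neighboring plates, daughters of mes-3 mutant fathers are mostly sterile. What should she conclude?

She can take the result at face value. You should distrust fertile offspring when someone tests sperm H3K27me3 using other mothers, such as fog-2 females, because the sterility reportedly depends on the combined mes-3/+ and fem-2(ts) background. But look at her cross. She has those mothers and the established temperatures, and her mutant fathers show that the assay responds. So she compares sterile fractions within each offspring genotype across three independent experiments, as usual, and reports that the tag causes no detectable paternal effect on fertility under these conditions.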